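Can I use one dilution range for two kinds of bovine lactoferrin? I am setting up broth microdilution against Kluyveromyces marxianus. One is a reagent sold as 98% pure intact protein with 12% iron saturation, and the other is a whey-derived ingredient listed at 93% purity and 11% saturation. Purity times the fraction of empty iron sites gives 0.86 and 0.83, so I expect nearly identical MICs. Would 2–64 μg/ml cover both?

The detail that stands out is that one product is intact protein while the other is a dairy ingredient, which may carry lactoferrin fragments. Some fragments are far more antifungal than their parent, and your calculation cannot see them. If the ingredient is rich in them, the reagent could need 8 to 16 times the concentration, even after its iron is removed. Extend your series to 1,024 μg/ml.

Run each product on SDS-PAGE at 2 and 100 μg per lane, since minor fragments need the heavy load, and confirm by MALDI-TOF.

Then test each as supplied, depleted and loaded. Deplete by dialysing for a day against pH 3 citrate and a day against water. Load with ferric nitrilotriacetate at two irons per protein, then dialyse. Remeasure protein, measure iron by ICP-MS and assay everything together. Differences within a product estimate the iron effect, while differences between depleted products estimate the source effect.

The expected gap rests on few products, and the link to fragments is correlational. Testing size fractions would check it.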